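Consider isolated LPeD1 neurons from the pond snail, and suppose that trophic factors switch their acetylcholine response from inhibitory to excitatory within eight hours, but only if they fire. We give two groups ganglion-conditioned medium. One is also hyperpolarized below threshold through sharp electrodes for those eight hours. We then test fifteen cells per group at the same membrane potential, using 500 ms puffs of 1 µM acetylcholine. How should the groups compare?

Under the stated supposition, both groups receive the trophic signal, but only the freely firing cells can act on it. Testing at a common membrane potential removes the obvious difference in driving force, so a misleading result would have to arise from something the eight hours of impalement leave behind.

One possibility is injury, which might prevent the switch regardless of firing. To explain the result, it would have to block the change in most held cells while leaving them able to spike and respond to acetylcholine. LPeD1 is a large, robust neuron that tolerates prolonged sharp-electrode recording, and serious damage normally shows as falling input resistance, rising holding current and weak spikes. The predicted outcome is also a clear inhibitory response, which a failing cell would be unlikely to give. Injury may cost a few cells, but is unlikely to create the group difference. Cells impaled for eight hours and allowed to fire would test the remaining doubt.

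A less visible possibility is chloride loading, because the inhibitory response depends largely on chloride. With a KCl electrode, even 0.1 nA of hyperpolarizing current for eight hours could deliver roughly 15 pmol of chloride into a soma of a few hundred picolitres. That amounts to tens of millimolar before extrusion, potentially enough to make an unchanged inhibitory conductance depolarizing. This depends on the filling solution, however, and the potassium sulfate commonly used for these neurons avoids it.

With chloride-free electrodes, the groups should differ clearly. Most of the fifteen cells left free to fire should depolarize, often with spikes, in response to the puff. Most of the fifteen hyperpolarized cells should retain the inhibitory response, hyperpolarizing or pausing their firing, provided the common test potential lies positive to the inhibitory reversal potential.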